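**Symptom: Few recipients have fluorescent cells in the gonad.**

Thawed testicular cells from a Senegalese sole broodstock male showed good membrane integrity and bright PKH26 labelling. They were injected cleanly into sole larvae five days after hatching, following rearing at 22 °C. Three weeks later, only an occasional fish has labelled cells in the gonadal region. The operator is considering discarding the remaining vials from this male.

Blaming the vials could waste good tissue, because the likelier fault is that the recipients were too young. Despite their immature immunity, such larvae usually give about one positive in ten at best.

Repeat with larvae just entering metamorphosis, near 5.2 mm and day 10 at 22 °C, when about one in four is realistic. Check development daily, allowing early eye movement, and inject before full settlement, since success falls again later. The best day is not firmly known, so try a day or two either side if yields stay low.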